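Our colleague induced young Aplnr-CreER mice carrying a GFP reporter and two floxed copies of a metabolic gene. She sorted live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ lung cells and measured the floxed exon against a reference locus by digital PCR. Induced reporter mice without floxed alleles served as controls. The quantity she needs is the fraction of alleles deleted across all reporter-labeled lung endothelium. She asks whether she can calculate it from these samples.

Yes, her sort matches her question, and she can calculate it as usual.

Extra gates become important when CD31⁺ GFP⁺ cells stand in for pure general capillary (gCap) cells and carryover could alter the conclusion. The lineage is mostly gCap, but includes arterial and venous cells, some sharing Gpihbp1. Sections suggest about 4% lie in arteries and veins, large ones too, though very small vessels may be missed and sort purity has not been quantified.

Here, the target is all reporter-labeled lung endothelium. A labeled vein cell belongs in that population just as a labeled capillary cell does. Selecting on CD157 or Kit would throw away cells she intends to measure.

For each mouse, she should divide the exon concentration by the reference concentration. She should then divide that ratio by the mean control ratio and subtract the answer from one. This gives the fraction of alleles deleted. She can report it per animal as deletion efficiency in GFP⁺ Aplnr-lineage lung endothelium, with no further sorting.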